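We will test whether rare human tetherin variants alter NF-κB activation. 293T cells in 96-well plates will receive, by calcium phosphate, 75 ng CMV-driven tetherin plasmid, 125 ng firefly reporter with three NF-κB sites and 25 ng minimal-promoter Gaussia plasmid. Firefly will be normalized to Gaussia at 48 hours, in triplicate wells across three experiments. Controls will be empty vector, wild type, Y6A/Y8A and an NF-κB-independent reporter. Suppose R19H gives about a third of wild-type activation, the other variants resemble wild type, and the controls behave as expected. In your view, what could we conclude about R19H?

Let's follow the signal from the plasmid. CMV drives plenty of tetherin, and crowding can itself promote signalling. Could that manufacture a difference? All variants get the same dose and promoter, and saturation would tend to hide a partial defect. Nonspecific stress would have to supply most of the wild-type signal while sparing R19H, which is unlikely when Y6A/Y8A loses activity as expected.

Next, the protein must fold and reach the membrane, and some could be degraded or left inside the cell. R19H would need a substantial shortfall to lose two thirds of its output that way. A substitution in the cytoplasmic tail is unlikely to disrupt ectodomain folding, although it could affect trafficking. That would change our explanation of the defect, while the reduced activation would remain real.

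Finally, NF-κB drives firefly, which stays in the cells, while Gaussia is secreted. Could tetherin hold back our denominator? It tethers membrane-enveloped particles, whereas Gaussia is soluble. We would also need roughly threefold more Gaussia specifically with R19H, which would show in the raw counts and the normalized NF-κB-independent reporter.

We can therefore conclude that R19H selectively stands out among these variants as impairing tetherin-driven NF-κB activation, to about a third of wild type in this 293T assay. Surface staining showing comparable expression would let us call it a defect in signalling per molecule. The result does not by itself tell us about virion restriction or effects in carriers.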